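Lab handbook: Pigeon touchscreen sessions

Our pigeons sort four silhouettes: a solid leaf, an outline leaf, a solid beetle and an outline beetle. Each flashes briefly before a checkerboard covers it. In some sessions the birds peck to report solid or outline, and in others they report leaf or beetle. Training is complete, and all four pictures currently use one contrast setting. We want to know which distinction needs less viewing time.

Equalise each picture's detectability before comparing tasks. If the checkerboard erases outlines more readily, pecking "outline" after seeing nothing earns food. That strategy cannot help with leaf versus beetle, and calibrating average accuracy leaves the advantage intact.

1. Train a present/absent response with half the trials blank, because sorting accuracy mixes seeing with guessing.
2. Interleave pictures at checkerboard delays spanning chance to ceiling. Jitter the checkerboard so that overlap gives no cue.
3. Calculate d′ = z(hit rate) − z(false-alarm rate) per bird, picture and delay, using shared blanks, and bootstrap confidence intervals.
4. Inspect intermediate delays, since the extremes conceal differences. Look especially for faint pictures sharing a response.
5. Adjust individual contrasts or line widths and retest until detection is similar. This is the essential step, because it makes seeing nothing uninformative.
6. Keep each picture's settings in both tasks, at common delays that avoid floor and ceiling.

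This remedy is reasoned rather than validated, so retain detection sessions and inspect errors by picture to check it.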